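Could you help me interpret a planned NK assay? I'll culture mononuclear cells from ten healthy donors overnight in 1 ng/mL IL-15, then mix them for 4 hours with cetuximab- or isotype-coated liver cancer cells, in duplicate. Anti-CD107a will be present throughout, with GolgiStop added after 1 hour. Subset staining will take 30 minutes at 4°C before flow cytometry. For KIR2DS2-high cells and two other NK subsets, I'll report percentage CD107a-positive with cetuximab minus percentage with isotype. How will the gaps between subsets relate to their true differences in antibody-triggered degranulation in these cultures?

Let's follow one subset through both wells. In the isotype well, we count cells degranulating because of IL-15, handling and natural recognition of the tumour line. In the cetuximab well, we have all of those plus the response through CD16.

Our first worry might be that priming and handling raise CD107a more in KIR2DS2-high cells than in the others. They could, but we subtract each subset's own background, from the same donor, treated identically. To mislead us, that background would have to differ between the two wells, and nothing here suggests it would. If IL-15 makes one subset respond more strongly to cetuximab, that is a real difference in these cultures.

We might also worry about headroom, since a cell already positive cannot be counted again. As a rough illustration, if cetuximab recruits 30% of the remaining cells, backgrounds of 10% and 20% give us increments of 27 and 24 points. So even a twofold background difference moves the gap by only three points. Serious compression needs high, very unequal backgrounds, which are unlikely with this modest priming and would be obvious in our isotype wells.

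We should therefore expect the gaps to track the true differences in antibody-triggered degranulation, in both direction and approximate size. We can compare the subtracted values within donors as planned, reading them as the additional percentage of each subset that degranulates with cetuximab under IL-15 priming.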